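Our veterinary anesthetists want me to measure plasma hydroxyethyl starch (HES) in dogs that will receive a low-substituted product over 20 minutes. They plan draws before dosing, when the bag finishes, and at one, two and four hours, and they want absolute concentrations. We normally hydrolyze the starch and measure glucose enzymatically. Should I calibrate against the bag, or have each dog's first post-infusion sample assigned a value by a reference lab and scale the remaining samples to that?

I can't rely on either option as it stands. Our enzyme responds only to unsubstituted glucose, so bag calibration reads low whenever the circulating starch is more substituted than the product. In pigs, it can fall about a fifth below a total-glucose assay by the end of a half-hour infusion, probably through early removal of lightly substituted material. For dogs that is a risk of unknown size and timing, so I won't borrow the figure as a correction.

Scaling to the first sample is unsafe too. That starch has been exposed to metabolism throughout the infusion, and I can't assume it matches either the bag or the later samples.

Total glucose by o-toluidine should avoid the problem because it includes substituted units, though that advantage is inferred from the chemistry. My bench routine would be as follows.

1. I boil 1 ml plasma in 0.5 ml of 35% KOH for an hour, add 12 ml absolute ethanol, leave it on ice for an hour, and spin for an hour at 3000 rpm.
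2. I boil the pellet for 50 minutes in 5 ml of 2N HCl, cool it, neutralize with 5 ml of 2N NaOH, and filter.
3. In the hood, I boil 0.5 ml filtrate with 5 ml of 0.6 M o-toluidine in acetic acid for 20 minutes, cool it, and read at 405 nm against identically treated product standards.

To see whether our usual assay can stay, I'll run both on pre-dose, end-of-infusion and four-hour plasma from a few dogs, plus cold spikes across the same range. High blanks or disagreeing spikes mean I have calibration or interference to fix. Disagreement only after dosing means total glucose throughout.

Unless the two agree within our tolerance for these dogs, this product and these four hours, I'll measure total glucose on every draw.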